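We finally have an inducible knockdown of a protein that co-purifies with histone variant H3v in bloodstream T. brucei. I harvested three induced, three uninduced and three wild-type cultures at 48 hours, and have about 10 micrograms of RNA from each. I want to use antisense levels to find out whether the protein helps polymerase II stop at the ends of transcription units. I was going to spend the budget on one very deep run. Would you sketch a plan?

Spend the money on two preparations per sample before buying extra depth, because we cannot predict which kind of defect your protein will give.

1. Divide all nine RNAs. Make a stranded oligo(dT)-selected library from one portion and a stranded, random-primed, rRNA-depleted library from the other, giving eighteen libraries. Selection picks up the termination-site peaks typical of base J loss. Depletion misses those, but picks up the nearly twofold, unit-wide gain typical of H4v loss, which selection scarcely sees. Depletion starts from 10–100 times more antisense, and this probably dilutes the peaks. The overall fold change is 1 + f(k − 1) when a proportion f climbs k-fold, so even a tenfold climb in 1% comes out at 1.09. Your deep run would leave that ratio unchanged.

2. Try to borrow J-null RNA to validate the selected set and H4v-knockout RNA to validate the depleted set.

3. Build strand-specific counts over complete chromosomes. Start at 5 kb per window with 1 kb offsets, and go wider if coverage is poor. Call antisense according to unit orientation, noting that head-to-tail readthrough lands on the sense strand.

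4. Normalize per million mapped reads, then divide induced and uninduced values by wild type from the matching preparation. Using total antisense or unit interiors for normalization would hide an even gain.

5. Display the ratios alongside the unit boundaries, and record end peaks and whole-unit gains as distinct outcomes.

6. Make sure sense coverage holds steady after induction. Also work out the wild-type antisense difference between preparations, as my figures are rough and the evidence for them is slim.

7. State which fraction supports each conclusion, and do not treat one negative set as proof of normal termination. If only the selected set changes, follow up with nascent RNA to tell readthrough from altered processing or stability.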